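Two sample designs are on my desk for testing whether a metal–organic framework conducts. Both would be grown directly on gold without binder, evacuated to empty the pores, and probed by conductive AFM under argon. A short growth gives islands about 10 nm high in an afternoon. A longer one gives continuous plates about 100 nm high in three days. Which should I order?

Solvent in the pores would ordinarily worry me, but evacuation is already planned. The designs really differ in how far they hold the probe from its conducting support. With too little separation, the apparatus may give a signal whatever lies between. On the islands, I might be measuring tip-to-gold leakage and publishing it as a property of the framework.

That can happen with nanoparticles at heights up to some 20 nm, about ten times the reach of tunnelling. Nobody has established why, and results elsewhere are mixed, with much lower limits on some instruments. I'll have to test whether it affects ours.

I'll order the plates, and confirm from topography that they're continuous. Alongside them I'll measure vaterite and gold particles from below 10 nm to about 100 nm, matching substrate, tip type and settings. After plotting low-bias slope against contact height, I'll mark where the vaterite signal disappears and the gold signal survives, and assign conduction to the framework only above that mark.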